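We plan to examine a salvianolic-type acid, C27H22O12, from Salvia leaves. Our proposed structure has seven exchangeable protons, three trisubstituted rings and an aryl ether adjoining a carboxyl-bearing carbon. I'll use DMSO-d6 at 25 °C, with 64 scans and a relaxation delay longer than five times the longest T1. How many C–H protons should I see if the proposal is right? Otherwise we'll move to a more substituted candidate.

The usual concern with integrals is incomplete relaxation, which your long delay takes care of.

What concerns me is that a low count would be enough to reject a structure. Such a test is lopsided: seeing a signal establishes that something is there, whereas failing to see one may mean only that the conditions conceal it. Lines within a single molecule can differ so much in width that some disappear while the rest look excellent.

Your proposal contains 15 C–H protons, but in DMSO-d6 you may see fewer even if it is correct. Acids of this family can lose the oxymethine signal and that of the ring proton ortho to the ether. Intermediate-rate exchange is a plausible reason, though unproven, and I can't predict how many would go. The error would favour your more substituted candidate, and room-temperature carbon data might be missing the same sites.

So expect up to 15, and take whatever you find as a lower limit on the true number. Integrate against a sharp one-proton peak, then put a few microlitres of D2O into the same tube and repeat the spectrum. Compare the oxymethine and aromatic regions closely, and count new signals even if they are broad. If you are still short of signals, collect HSQC and HMBC at roughly 328 K, reading the carbon shifts from the cross-peaks. Choose between the candidates only when all 22 hydrogens are accounted for.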